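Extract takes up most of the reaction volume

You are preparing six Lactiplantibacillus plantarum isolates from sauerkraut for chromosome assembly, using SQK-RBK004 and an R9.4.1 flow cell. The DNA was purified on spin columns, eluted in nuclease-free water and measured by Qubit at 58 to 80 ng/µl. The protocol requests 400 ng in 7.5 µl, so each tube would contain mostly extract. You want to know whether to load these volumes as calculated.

A concentration reading describes only the DNA, but the liquid carrying that DNA also enters the transposase reaction. This matters with Qiagen EZ1 elution buffer, which reportedly inhibits rapid library preparation above 2 µl per reaction, possibly because it contains sodium azide. Although that limit is unconfirmed, such extracts are best held to 2 µl even if they fall short of 400 ng.

Your columns were eluted in water, so the extract can fill the whole 7.5 µl if necessary. Load the volumes as calculated.

Divide 400 by each concentration, then add nuclease-free water to 7.5 µl. At 58 ng/µl, use 6.9 µl of extract and 0.6 µl of water. At 80 ng/µl, use 5.0 µl of extract and 2.5 µl of water. Continue with barcoding, since there is no reason here to reduce the input or add a cleanup. Aim for at least 50× coverage per isolate, and check each barcode's read lengths before assembling.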